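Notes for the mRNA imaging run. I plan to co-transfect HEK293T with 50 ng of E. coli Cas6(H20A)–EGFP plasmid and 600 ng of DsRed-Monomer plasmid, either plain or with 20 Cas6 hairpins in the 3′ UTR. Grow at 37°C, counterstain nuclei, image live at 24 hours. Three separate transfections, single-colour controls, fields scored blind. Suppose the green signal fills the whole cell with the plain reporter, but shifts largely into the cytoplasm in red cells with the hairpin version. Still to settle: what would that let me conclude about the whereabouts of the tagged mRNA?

I could conclude that the probe-bound, tagged mRNA is mainly cytoplasmic at 24 hours, as expected for an exported, translated message.

Cas6–EGFP is roughly 50 kDa and reaches both compartments when it has no target. The reporters differ only in the hairpins, so the shift means that hairpin-bearing RNA is holding the probe in the cytoplasm. Single-colour controls account for bleed-through, and keeping the probe low limits the unbound pool.

Could residual cutting leave me following fragments? H20A removes the catalytic histidine, so cleavage should be very slow. To mislead me, it would have to generate a large pool of stable fragments in a different compartment from the intact message. Cutting in the 3′ UTR would instead remove the poly(A) tail and favour decay, and these cells are red, so translatable message is reaching the cytoplasm. That leaves the reading unchanged.

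I will report the cytoplasmic-to-nuclear green ratio for both reporters, with each transfection as one replicate, and describe the result as the bulk distribution of the tagged mRNA.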